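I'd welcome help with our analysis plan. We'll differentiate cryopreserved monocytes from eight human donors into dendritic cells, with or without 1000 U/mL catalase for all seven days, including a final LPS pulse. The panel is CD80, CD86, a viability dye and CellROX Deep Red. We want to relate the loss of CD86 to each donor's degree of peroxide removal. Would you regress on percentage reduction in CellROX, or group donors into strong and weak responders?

Both options use a reading from inside the cell as the dose of a treatment applied outside it, a week after that treatment starts. By then, such a reading includes whatever the cell has done in response, and an adaptive response can outweigh the original push.

For you, CellROX would be standing in for catalase's work in the medium. Your "reductions" are likely to be negative, and the donors who respond most could be classed as treatment failures.

In cultures like yours, successful scavenging takes about a third off medium H₂O₂ and can add about 60% to CellROX. The cells probably boost their own oxidant production, and that increase may be what lowers CD86.

Give the analysis two separate variables. For removal, use supernatant peroxide, measured with Amplex UltraRed and peroxidase. For the cellular response, subtract each arm's own unstained background from its CellROX median, and divide treated by untreated within each donor. Keep donors whose ratio exceeds one, and call the variable an oxidant signal, because the dye isn't specific for H₂O₂.

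A correlation across eight donors won't establish the cause, so also grow both arms with vehicle or MitoQ, at a dose near 20 nM that dims the cells without killing them. Make your primary test whether MitoQ shrinks the CD86 gap by restoring expression in the catalase arm.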